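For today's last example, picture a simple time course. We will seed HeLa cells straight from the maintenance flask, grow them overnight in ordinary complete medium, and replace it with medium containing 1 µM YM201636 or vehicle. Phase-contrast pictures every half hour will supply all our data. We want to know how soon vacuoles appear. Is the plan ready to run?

It is. You may recall the informal finding that this inhibitor precipitates easily in the presence of transfection reagents. That is why we wash transfected cells at least three times with complete medium and look for precipitate, as even a much reduced dose can produce vacuoles. But follow the history of these cells. They go from flask to dish in ordinary medium and never meet a transfection reagent, so there is none to wash away. Change the medium as planned, start the clock, and count vacuoles against the vehicle control.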